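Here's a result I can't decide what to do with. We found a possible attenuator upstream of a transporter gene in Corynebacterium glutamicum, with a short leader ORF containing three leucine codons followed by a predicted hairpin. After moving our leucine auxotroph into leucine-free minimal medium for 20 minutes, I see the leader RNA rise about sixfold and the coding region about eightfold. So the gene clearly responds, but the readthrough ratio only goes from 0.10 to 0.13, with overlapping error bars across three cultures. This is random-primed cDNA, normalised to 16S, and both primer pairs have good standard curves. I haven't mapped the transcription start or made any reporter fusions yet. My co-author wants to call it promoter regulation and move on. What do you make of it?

Your co-author's explanation is the best bet, but these data don't exclude attenuation. Taken at face value, sixfold of the eightfold rise comes from more leader RNA, leaving only 1.3-fold for readthrough. However, steady-state RNA reflects decay as well as synthesis, and you don't yet know what your leader amplicon measures.

I see three possibilities, likeliest first:

1. Initiation increases, through a leucine-responsive regulator or a general starvation response. The hairpin could still terminate most transcripts without being regulated.
2. The ratio hides a real change in readthrough. A stalled ribosome could stabilise the short leader RNA, while column purification and random priming can undercount it. An amplicon extending past the termination site would miss it altogether, making both signals rise together. Use a prep that retains small RNAs, with gene-specific priming upstream of the hairpin.
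3. The conditions miss the regulation. Complete withdrawal from an auxotroph can stall translation in the coding region too, causing polarity or decay. Sample at 2, 5, 10 and 20 minutes, and include partial leucine limitation.

The quickest check is a northern with a leader probe on that time course, using a polyacrylamide gel for the short RNA and agarose for the full transcript. Attenuation predicts a shift from short to long, whereas promoter induction raises both. Include identically washed cells returned to leucine, and map the start by 5' RACE. Leaderless transcripts are common in C. glutamicum, so it could sit right at the leader's start codon.

The deciding experiment is three transcriptional fusions: the native promoter alone, a constitutive promoter with the leader, and that same construct with the leucine codons replaced while preserving the predicted folding. Measure reporter RNA, because starved cells make protein poorly.

If only the promoter fusion responds, call it promoter regulation and move on. If the leader confers a response that needs its leucine codons, you have good evidence for attenuation. Should this be a side point in the paper, simply report that leucine starvation increases transcript abundance and leave the mechanism open.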